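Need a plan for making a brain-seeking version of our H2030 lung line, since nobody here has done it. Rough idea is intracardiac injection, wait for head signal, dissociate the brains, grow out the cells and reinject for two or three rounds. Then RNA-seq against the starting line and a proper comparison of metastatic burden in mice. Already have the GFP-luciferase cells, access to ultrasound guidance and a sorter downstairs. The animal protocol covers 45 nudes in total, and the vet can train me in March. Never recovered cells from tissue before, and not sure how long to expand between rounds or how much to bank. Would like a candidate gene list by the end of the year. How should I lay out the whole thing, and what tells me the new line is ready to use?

Your plan is sound, and H2030-BrM3 was made this way, so consider requesting it from the Massagué lab. To make your own, allocate five mice to training, six to each of three rounds, and 22 to the final comparison.

Bank parental cells first. Inject 100,000 cells in 100 µL PBS into the left ventricle and image immediately: whole-body signal confirms a hit. Image weekly and harvest at strong head signal, typically five to seven weeks, or earlier for welfare.

Confirm brain signal ex vivo, mince, digest in collagenase for 30 to 60 minutes at 37°C, and plate each brain separately with antibiotics. Practice beforehand on a spare brain spiked with cells. Sort for GFP after outgrowth, limit expansion to two to four weeks, and bank five to ten million-cell vials per isolate. Keep two or three independent lineages.

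Starting in March, three rounds finish around October, so stop at two if delayed. Sequence at least three cultures per lineage alongside similarly sorted and passaged parental cells while the comparison runs, prioritizing shared changes for December's list.

The line is ready when, with eleven mice per arm, it gives more frequent brain metastases and severalfold higher brain burden than parental cells, confirmed histologically, without a matching rise elsewhere. Check STR identity, mycoplasma and light output per cell first, since brighter cells mimic greater burden.

An uncloned line can remain mixed, so the cells dominating your RNA-seq may not be those forming the metastases. Freeze some of the final inoculum and lesions. If candidates fail to validate, look for a DNA-content or copy-number marker that separates subpopulations, and compare their shares in those samples.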